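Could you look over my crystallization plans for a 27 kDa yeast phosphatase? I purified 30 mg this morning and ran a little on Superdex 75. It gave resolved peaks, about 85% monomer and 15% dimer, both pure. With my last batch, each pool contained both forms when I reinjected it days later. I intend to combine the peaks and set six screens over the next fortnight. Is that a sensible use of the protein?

Empty drops from that schedule could make you write off a protein that crystallizes. Your forms exchange slowly enough to be different samples, and possibly only one will crystallize, and only when freshly isolated. The 15% may mislead too, because dimer can overtake monomer within days.

1. Hold 10 to 15 mg at 4 °C and several mg/mL, since dilution favours monomer.
2. Fractionate the rest today, omit the valley, and set trays from each pool immediately.
3. Inject the same volume and concentration of the held portion daily for at least three days. Track dimer area divided by the sum of both areas.
4. Fractionate it when that value plateaus, or earlier if the void peak grows or recovery drops. Check for clipping and disulfide links on reducing and nonreducing gels.
5. With plates already prepared, concentrate both pools and give them identical screens at equal mg/mL and temperature. Flash-freeze leftovers promptly.

Should a hit stop repeating, try newly separated protein first. This advice rests on limited experience, so let your own time course and trays decide.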